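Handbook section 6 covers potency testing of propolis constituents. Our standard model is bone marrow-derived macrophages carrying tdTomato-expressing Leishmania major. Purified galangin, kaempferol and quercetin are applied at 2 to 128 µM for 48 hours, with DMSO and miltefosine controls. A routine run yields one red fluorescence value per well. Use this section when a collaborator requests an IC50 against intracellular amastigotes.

1. Prepare matching chamber slides with every plate, because these IC50s must come from counts. Flavonol aglycones can add red light at tens of micromolar, imitating live parasites even after washing and blank subtraction.
2. Fix, stain with Diff-Quik, and tally amastigotes in 200–500 macrophages per culture under oil. Compound fluorescence cannot distort this measurement.
3. Record percentage infected × mean amastigotes per infected cell, which captures both the extent and intensity of infection. Obtain the IC50 by nonlinear regression of 100 × (1 − treated value/DMSO value).
4. Read washed, uninfected macrophages at every dose of every compound. Cell-free blanks miss retained material, and the onset of interference is too poorly established to assume.
5. Exclude plate values wherever that background exceeds DMSO variation or infected wells gain signal with dose. Fit the remainder only if they span 50% inhibition, to avoid extrapolating.
6. Compare both readouts for miltefosine. Agreement verifies the reporter alone.
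7. Report CC50/IC50 using 48-hour macrophage toxicity, because a ratio near or below 1 may indicate host injury.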